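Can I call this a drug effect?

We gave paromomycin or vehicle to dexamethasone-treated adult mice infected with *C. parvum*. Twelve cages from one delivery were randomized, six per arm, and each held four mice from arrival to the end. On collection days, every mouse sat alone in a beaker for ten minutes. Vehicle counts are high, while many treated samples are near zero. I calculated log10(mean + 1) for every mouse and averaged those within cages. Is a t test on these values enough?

Yes, your analysis fits the design.

Near-zero counts in this model deserve a second look when mice have lived alone. Solitary housing can itself depress shedding, which can hide efficacy if controls are isolated or mimic it if only treated animals are. Yours lived in fours in both arms throughout. Ten minutes in a beaker is normal sampling, and your high vehicle counts show that the infection took.

Go ahead as planned:

1. Keep the zeros, and use the same sampling window for both arms.
2. Plot the twelve cage values to check for anything odd.
3. Run Welch's t test with six values per arm. Averaging by cage has already handled the dependence among cagemates.
4. Take d as the vehicle mean minus the treated mean. Report 10^d as the approximate fold reduction, and transform the confidence limits the same way.
5. As routine quality control, confirm a few slides, including negatives, by quantitative PCR.

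If the interval for the fold reduction lies above one, conclude that paromomycin reduced shedding.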